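A hasty reader of a brain scan concludes that a region encodes an option's value because its activity rises with value. But confidence rises too, and also tracks that activity. Left out of the regression, it can inflate the value effect.

Similarly, a voltage-sensitive dye seems too sensitive when calibrated with overstated sodium and chloride permeabilities. These compress the calculated voltage range, and the slope steepens to fit. In both cases, an untested assumption is paid for by the fitted quantity.

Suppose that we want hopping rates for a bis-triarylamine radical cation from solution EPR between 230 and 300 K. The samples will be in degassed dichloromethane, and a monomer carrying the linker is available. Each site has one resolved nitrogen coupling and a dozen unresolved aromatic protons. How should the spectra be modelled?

The tempting assumption is that the monomer's apparent width carries over, leaving the rate to absorb any error, as the slope did. Hopping averages the proton couplings within that width, so suspect overly broad simulations and inflated rates.

A good fit with halved nitrogen couplings and unchanged widths would establish neither negligible protons nor fast-limit exchange, since proton narrowing can probably cancel hopping broadening. Measure the protons by frozen-solution ENDOR, confirm that monomer and dimer match, and exchange the largest isotropic couplings with nitrogen. Refit the monomer's residual width at each temperature with those protons included, then fit only the dimer's rate. Repeat without protons to measure the bias in this compound.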